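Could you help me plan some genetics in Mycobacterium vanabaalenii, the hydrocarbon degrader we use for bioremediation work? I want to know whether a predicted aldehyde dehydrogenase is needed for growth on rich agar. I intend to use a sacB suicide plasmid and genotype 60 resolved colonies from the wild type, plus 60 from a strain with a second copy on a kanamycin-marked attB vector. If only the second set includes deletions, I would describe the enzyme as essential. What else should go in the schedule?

A verdict drawn from those two sets alone could label a dispensable enzyme essential and cost you a useful mutant. They would show that your construct can replace the locus, but would leave open whether cells can grow without the gene. In the related M. smegmatis, a pdtaS deletion recovered only with a second copy stays viable after that copy is removed. How often this happens in other species is not established, so schedule a removal test for yours.

1. Take a deletion clone from the second set, and confirm that its only intact copy is the one at attB.
2. Prepare a vector for the same site with another marker that works in your strain. Make an empty version and a version expressing the dehydrogenase. The second is your control, since a blank plate means little unless you know that replacement works.
3. Transform equal amounts of the two into separate portions of one batch of competent deletion cells.
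4. Plate on your rich agar, selecting for the incoming marker only. Leave out kanamycin, which would kill the very cells you want. Incubate well past the appearance of control colonies to catch slow growers.
5. Patch colonies to find those that have become kanamycin sensitive. Use PCR and a Southern blot to establish that candidate nulls contain no intact gene.
6. For each vector, divide the number of verified swaps by the micrograms of DNA used. Report both yields with your original colony counts.

If neither vector swaps in, troubleshoot the transformation or move to regulated depletion. If nulls are very rare beside the control, sequence them for suppressors. If only the gene-carrying vector swaps in, report that the evidence supports essentiality on rich agar. If the yields are similar, call the gene dispensable there, passage a null without antibiotic and screen for vector loss, then measure its growth and complement any defect.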